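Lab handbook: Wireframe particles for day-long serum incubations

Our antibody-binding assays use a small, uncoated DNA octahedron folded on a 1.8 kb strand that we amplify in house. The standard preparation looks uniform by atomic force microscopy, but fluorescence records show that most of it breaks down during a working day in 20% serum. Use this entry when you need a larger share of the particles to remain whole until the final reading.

1. Make the scaffold with 20% α-thio-dNTPs, using 40 µM analogue and 160 µM standard dNTP per base. A share of 15–20% adds protective phosphorothioate linkages while preserving assembly, and roughly doubles ten-hour survival.
2. Do not raise the share just because amplification looks healthy. Folding is the tighter constraint, becoming faulty by 35% and poor by 50%, and misfolded particles degrade easily.
3. Gel-purify the asymmetric PCR product and anneal it with a tenfold staple excess. Larger excesses are unlikely to rescue an over-modified strand.
4. Inspect modified and unmodified octahedra by microscopy as well as on a gel, since imaging reveals unfolded scaffold directly. Lower the share if that material increases.
5. Record donor fluorescence in serum for donor–acceptor and donor-only particles, and calculate E = 1 − I_DA/I_D. Add DNase last to obtain the baseline, then report (E − E_digested)/(E_initial − E_digested) as the intact fraction.
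6. For each new shape, screen 0, 10, 15, 20 and 35% in one serum lot, because the optimum is approximate and may vary with geometry.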